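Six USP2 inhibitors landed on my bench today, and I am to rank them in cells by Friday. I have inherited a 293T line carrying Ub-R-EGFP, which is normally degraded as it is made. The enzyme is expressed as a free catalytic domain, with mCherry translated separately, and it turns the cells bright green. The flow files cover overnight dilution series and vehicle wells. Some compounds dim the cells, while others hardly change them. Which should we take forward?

Could the cells stay green with the enzyme inhibited? That happens when a tight nanobody holds a deubiquitinase on the reporter, protecting it without catalysis. I would then weaken the binder with an interface mutation. But this domain is free and rescues the reporter unaided, so there is no tether to weaken.

I will analyze the files as usual: gate on mCherry, divide mean EGFP by the vehicle value, fit each dilution series and rank by IC50. The flat curves show little inhibition in these cells, so the most potent responders go forward to specificity checks.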